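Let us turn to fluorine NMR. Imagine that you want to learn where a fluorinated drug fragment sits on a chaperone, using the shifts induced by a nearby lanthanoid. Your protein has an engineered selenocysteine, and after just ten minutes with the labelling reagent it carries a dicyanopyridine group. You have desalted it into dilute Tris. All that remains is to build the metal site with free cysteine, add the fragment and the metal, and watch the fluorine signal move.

The shift you hope to see depends on cysteine reacting with two nitriles, and on a protein that reaction is slow and sensitive to salt. Selenium sped up the attachment of the ring, but the nitriles still have to condense afterwards.

Knowing other cyanopyridine chemistry, you might add ten millimolar cysteine and go home. Expect to come back to starting material. Include salt, and you will probably get halfway. So write down two numbers together: half-molar cysteine and 300 millimolar sodium chloride. Use them with 50 micromolar protein, 50 millimolar Tris-HCl and 10 millimolar TCEP, at pH 7.5 and 25 degrees Celsius, and thirty minutes should be enough.

Why does salt help? Perhaps it screens repulsion involving cysteine's carboxylate. That idea has not been tested, and the benefit could be larger or smaller for your chaperone, so put the product through the mass spectrometer. You want two increments of 104 daltons. If you see fewer, revisit those two numbers first. Once you see both, you may take the salt away and begin your fluorine experiment.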